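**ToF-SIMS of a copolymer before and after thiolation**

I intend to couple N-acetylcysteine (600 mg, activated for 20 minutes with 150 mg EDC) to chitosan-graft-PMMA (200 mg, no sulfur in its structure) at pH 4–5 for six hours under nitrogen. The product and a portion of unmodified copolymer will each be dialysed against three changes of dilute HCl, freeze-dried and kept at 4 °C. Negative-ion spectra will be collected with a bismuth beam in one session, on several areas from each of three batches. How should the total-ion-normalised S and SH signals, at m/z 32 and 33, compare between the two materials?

Of the materials used, only N-acetylcysteine contains sulfur. EDC limits coupling to roughly 0.8 mmol, ample for 200 mg of polymer, and acidic dialysis removes most unbound reagent. Oxidation during drying or storage retains sulfur as disulfide, which still yields these fragments.

Sulfur from air or dialysis tubing could contribute, but both materials receive the same exposure. Contamination would have to favour the product across three batches and rival a covalently introduced source, which is unlikely.

The HCl leaves chloride counterions, which ionise strongly and enlarge the total-ion denominator. Differing chloride contents could shift the ratio, but erasing the increase would require a severalfold larger total in the product, which has fewer free amines to retain chloride.

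The oxygen-rich polymer also gives O₂⁻ at m/z 31.990, beside S⁻ at 31.972. Separating them requires a resolving power of about 1,800, routine with a bunched bismuth beam. Unresolved oxygen would merely reduce the contrast.

Both normalised signals, S⁻ at 31.972 and SH⁻ at 32.980, should therefore be clearly higher in the thiolated product, with only low background in the unmodified copolymer. The increase supports incorporation of N-acetylcysteine at the surface, although its size does not measure the degree of substitution.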